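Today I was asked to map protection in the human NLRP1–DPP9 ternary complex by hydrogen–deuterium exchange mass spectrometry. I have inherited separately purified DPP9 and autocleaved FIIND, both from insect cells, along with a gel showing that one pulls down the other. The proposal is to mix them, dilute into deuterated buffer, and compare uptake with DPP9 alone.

Where would my extra UPA come from? Cleaved FIIND stays tightly associated, so this mixture would give a weak binary complex, enough for a pull-down but liable to dissociate on dilution. I need UPA expressed separately. I will coexpress SUMO–UPA, fused directly at residue 1213, with GST–FIIND and DPP9, then capture, remove GST and gel filter. Reports are inconsistent, so before labeling I will check by SEC–MALS for a species near 250–265 kDa, expecting only the 200 kDa DPP9 dimer and free FIIND when SUMO–UPA is omitted.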